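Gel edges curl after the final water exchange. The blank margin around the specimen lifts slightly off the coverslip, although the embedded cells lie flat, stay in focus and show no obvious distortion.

This sounds like harmless edge curl, and you can go ahead and image. The blank rim can swell a little differently from the rest of the gel, often because it polymerized near air or is uneven in thickness. Flat, undistorted cells that stay in focus suggest that the part you need is fine.

If the lifted edge gets in the way or the gel starts to drift, I would do the following.

1. Finish expanding before you mount. Three or four exchanges of deionized water, about 20 minutes each, are usually enough, and the diameter should stop changing.
2. Trim off the curled rim with a clean razor blade, pressing straight down and leaving 2 to 3 mm around the cells. Measure the gel first if you use its diameter for the expansion factor, and cut one corner asymmetrically so you can tell which side is up.
3. Coat a coverslip or glass dish with 0.1% poly-L-lysine for about 20 minutes, then rinse and dry it.
4. Wick water from the underside of the gel with lint-free tissue and lower it onto the glass, cells down. Try to place it in one movement, because it grips quickly and can tear if dragged.
5. Once it has stuck, add a few drops of water and cover the dish. Drying shrinks the gel and worsens curling, while flooding can float it off.

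For long acquisitions, a ring of 2% low-melting-point agarose in water gives extra support. Avoid PBS at this stage, since salt shrinks the gel. Two images of the same field taken five minutes apart will tell you whether it is stable enough for a stack.

I would only change the preparation if curling reaches the cells or they begin to look stretched or torn. In that case, use even spacers, fill the chamber without bubbles and check that digestion or denaturation is complete. Otherwise, keep your current protocol.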